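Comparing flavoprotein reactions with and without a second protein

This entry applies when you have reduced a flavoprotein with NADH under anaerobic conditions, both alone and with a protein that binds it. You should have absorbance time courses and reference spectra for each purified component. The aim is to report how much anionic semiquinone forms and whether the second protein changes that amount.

1. Count radicals by electron paramagnetic resonance (EPR) in matched frozen endpoints with and without partner. Binding can dim semiquinone absorbance while increasing yield, which misleads fits using free-protein references.

2. Calibrate double integrals against known spin standards under identical, nonsaturating conditions. Measure resting protein too, because it may contribute signal.

3. Mix preformed semiquinone with partner anaerobically, without extra reductant, and subtract the dilution-corrected separate spectra. Lost absorbance with unchanged EPR indicates an optical effect. Always check, since the evidence covers only one protein pair.

4. Report the EPR yields, which do not depend on absorbance.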